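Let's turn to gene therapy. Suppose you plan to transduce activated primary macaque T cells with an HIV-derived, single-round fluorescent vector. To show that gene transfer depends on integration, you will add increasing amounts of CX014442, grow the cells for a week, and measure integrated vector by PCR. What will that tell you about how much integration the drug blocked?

Each count reflects what integrated and what happened in culture afterwards. In activated human CD4+ cells with an HIV reporter, untreated copies fall steeply from day 3 to day 7, yet hold above this drug's IC50, flattening the curve. Whether macaque cells do likewise needs checking. So run Alu-LTR qPCR validated for macaque DNA on both days, normalized to CCR5 and background-corrected. In replicates, divide day 7 by day 3 for vehicle and each dose. If the ratios match and signals exceed background, either day serves. If they differ, make day 3 your working estimate.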